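Oceanographers count Richelia, a cyanobacterium living inside diatoms, by looking for orange fluorescence on filters. In some blooms of one host, for unknown reasons, it glows red like the surrounding chloroplasts. Occupied cells look empty, even while orange symbionts shine in other hosts.

Cell biologists use antithrombin binding to follow a particular sulfate modification on heparan sulfate. But antithrombin recognises only some arrangements of it, so a knockout can lose all binding and keep most of the modification. In both fields, one recognisable form stands in for the whole category.

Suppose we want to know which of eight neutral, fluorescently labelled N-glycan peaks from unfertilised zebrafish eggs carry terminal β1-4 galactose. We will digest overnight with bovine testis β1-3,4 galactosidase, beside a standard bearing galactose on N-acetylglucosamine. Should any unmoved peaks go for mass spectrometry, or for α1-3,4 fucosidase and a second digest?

Notice that both digests ask one detector to find every version of its target. Versions it cannot recognise will be scored as nothing. Our enzyme is the antithrombin, and our standard is the reassuring orange symbiont next door, so the count will err low.

Choose mass spectrometry. Zebrafish egg glycans can end in a galactose linked β1-4 to another galactose. This cap resists the bovine enzyme and also protects the antenna's fucose from the fucosidase. A capped peak can therefore sit through both treatments while the standard digests perfectly.

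Flag any hexoses beyond three core mannoses and one galactose per antenna, and fragment those glycans to locate the extras. Establish linkage with authentic standards, or methylation analysis and NMR. Until the structure is settled, write "resistant, unresolved".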